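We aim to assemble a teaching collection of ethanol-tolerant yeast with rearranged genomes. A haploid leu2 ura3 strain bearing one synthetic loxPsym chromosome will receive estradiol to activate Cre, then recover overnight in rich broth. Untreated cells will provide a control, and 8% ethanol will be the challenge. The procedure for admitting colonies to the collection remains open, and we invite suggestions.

Review. The proposal lets a population expand while its desired members are at a disadvantage. Under those conditions, even a minority of the wrong type can become common. Hamster cell stocks meant to lack a surface sugar, for instance, can fill within weeks with cells that make it. Their origin is unknown, and staining individual cells exposes the mixture.

Recombining yeast often die or lag, so the overnight recovery probably rewards cells in which Cre never acted. Much of the collection could consist of strains with no rearrangement for students to find.

Admission should not rest on an empty control plate, because unrearranged colonies can also arise only after induction, an effect that is unexplained. I recommend a loxP-flanked cassette whose inversion turns URA3 off and LEU2 on, followed by simultaneous selection for ethanol tolerance and growth without leucine. Budget for PCR across loxPsym sites in random isolates and for sequencing some negatives, and state the resulting rearranged fraction with its uncertainty.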